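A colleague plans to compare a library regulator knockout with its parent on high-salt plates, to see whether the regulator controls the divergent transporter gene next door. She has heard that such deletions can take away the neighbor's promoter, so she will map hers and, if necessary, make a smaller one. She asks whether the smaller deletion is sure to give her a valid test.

The plan is sound. A smaller deletion removes this confound provided it leaves the transporter gene and its control region whole. Rebuilding is necessary if the library allele reaches either, because that damage alone could cause salt sensitivity. Any result from such an allele must be reported as a combined disruption.

Being smaller does not by itself guarantee that a deletion misses every control element. She should keep it inside the regulator's coding sequence, spare all the intergenic DNA, and sequence both junctions. Where the edges of the control region are uncertain, one workable approach is to make two alleles, starting one just past the start codon and the other deeper in the gene.

Her plates should carry the new strains, the library strain, the parent, a transporter knockout and an unrelated knockout with the same cassette. A plasmid carrying only the regulator should rescue a clean deletion, whereas it cannot repair a broken transporter gene.

She should go ahead, mapping first and resting her conclusion on strains with an intact transporter locus.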